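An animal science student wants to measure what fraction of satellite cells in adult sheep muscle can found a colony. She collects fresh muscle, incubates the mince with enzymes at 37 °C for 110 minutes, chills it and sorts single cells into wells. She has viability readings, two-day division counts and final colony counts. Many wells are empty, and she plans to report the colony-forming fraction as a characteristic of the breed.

**1. Why might her figure understate what the cells can do?**

It also measures how well they withstand isolation. In mouse muscle stem cells, digestion triggers p38 and JNK, impairing later survival and growth. Sheep cells may respond similarly, well before she chills them.

**2. What should she change?**

She should block both kinases from the moment of collection and limit enzyme exposure to about 40 minutes. Freshly added SB202190 at 10 µM and SP600125 at 2.5 µM belong in the digestion, holding, lysis, staining, sorting and collection solutions. Harvest buffer and washes need one-tenth of that. Halfway through digestion, she should decant the released cells into ice-cold holding buffer and give the fragments new enzyme solution.

**3. How can she tell whether this works in sheep?**

She cannot assume that it carries over, so she should divide one sample between inhibitors and DMSO, using markers validated for sheep. Lower phospho-HSP27 and phospho-c-JUN, better viability and more early divisions would support it. If too few cells emerge, a time course will identify the shortest adequate digestion.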